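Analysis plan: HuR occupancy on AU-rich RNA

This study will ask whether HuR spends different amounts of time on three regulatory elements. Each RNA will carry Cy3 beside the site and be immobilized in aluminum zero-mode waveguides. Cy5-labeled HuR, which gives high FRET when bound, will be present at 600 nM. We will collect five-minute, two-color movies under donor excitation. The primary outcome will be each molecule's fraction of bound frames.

Frames will be classified by A × (D − D0)², where A and D are corrected acceptor and donor intensities and D0 is the median of that molecule's unbound donor plateau. Donor blinks and bleaching will be excluded. Each trace will receive one threshold separating its baseline from clearly anticorrelated events, with higher frames counted as bound.

We will not threshold FRET efficiency, because HuR adhering to the waveguide raises the acceptor without lowering the donor and would inflate occupancy. As the score's error rates are unknown, we will check that a nonbinding RNA with 600 nM labeled HuR yields essentially no events.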